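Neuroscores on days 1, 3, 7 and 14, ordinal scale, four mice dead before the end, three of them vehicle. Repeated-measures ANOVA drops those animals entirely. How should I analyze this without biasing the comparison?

I would keep every mouse and rank death as the worst outcome at each visit after it died, retaining its earlier scores. These deaths probably reflect severe injury, so dropping three vehicle mice flatters that group and could hide a benefit.

Choose one primary comparison, either day 14 or each animal's average rank across the four visits, and compare groups with an exact or permutation Mann-Whitney test that handles ties. Report the probability that a treated mouse does better than a control, with its confidence interval. If you test each day separately, apply a Holm correction.

For the time course, use a cumulative link mixed model, such as clmm in R's ordinal package, with treatment, day and their interaction, a random intercept for mouse, and death as the worst category. You may need to merge sparse categories. Simply switching to a mixed model with blanks after death does not solve the problem, because it assumes those scores are missing at random.

Count humane euthanasia as death, report the timing and cause of each loss, and show a survivors-only sensitivity analysis. If the conclusions differ, say that the result depends on the deaths, since three versus one is too few to establish a survival benefit.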